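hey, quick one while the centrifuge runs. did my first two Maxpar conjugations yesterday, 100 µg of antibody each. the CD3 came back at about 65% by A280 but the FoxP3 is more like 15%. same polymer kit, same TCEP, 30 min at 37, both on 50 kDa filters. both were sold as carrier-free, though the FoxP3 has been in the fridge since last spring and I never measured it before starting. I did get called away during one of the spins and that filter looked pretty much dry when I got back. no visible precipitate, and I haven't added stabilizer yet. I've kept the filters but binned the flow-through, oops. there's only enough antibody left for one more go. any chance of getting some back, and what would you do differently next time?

You may get a little back, but probably not most of it. If the dry filter was the FoxP3, my best bet is antibody stuck to the membrane. Next is that you started with less than 100 µg, then a leaking filter. Your 65% for CD3 is normal, so the shared reagents look fine.

I'd do this today:

1. Put 50 to 100 µL of W-buffer on the FoxP3 filter and leave it for 20 to 30 minutes. Gently pipette over the membranes without touching them, then invert into a clean tube and spin at 1,000 g for two minutes. Repeat once, keeping the rinses separate from your main product.
2. Read the rinses and product against W-buffer before adding stabilizer, which can interfere with A280. Readings below about 0.1 mg/mL are shaky on a NanoDrop.
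3. Measure the leftover stock, using an A280 of 1.4 for 1 mg/mL. If it's well below the label, your real recovery was better than you think. Check the datasheet too, as some additives inflate A280.
4. Stabilize and titrate what you have on PBMCs with a FoxP3 fix/perm buffer, or tonsil if it's for imaging. Look for a distinct subset of CD4 T cells. Even 15 µg can cover dozens of suspension tests, so you may not need to repeat it.

If you do repeat it, spin the stock at 12,000 g for five minutes and measure the supernatant first. Use a fresh filter, check the volume partway through each spin, and add buffer as soon as it stops. If you're called away, top it up first. Keep TCEP at 4 mM for no more than 30 minutes, and save every flow-through until you have the yield.

If the stock is badly depleted or the conjugate doesn't stain, I'd buy preconjugated FoxP3 rather than gamble the rest, since some clones tolerate reduction poorly. PCH101 is a common choice for human suspension work.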